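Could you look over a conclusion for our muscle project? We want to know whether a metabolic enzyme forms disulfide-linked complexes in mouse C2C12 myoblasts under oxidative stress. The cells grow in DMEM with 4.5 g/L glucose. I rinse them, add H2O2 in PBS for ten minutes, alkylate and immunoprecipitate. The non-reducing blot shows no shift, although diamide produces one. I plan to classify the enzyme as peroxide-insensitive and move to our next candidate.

That label could credit the enzyme with a resistance that really comes from how the myoblasts were fed. Cells raised on plentiful glucose may reduce disulfides as quickly as peroxide creates them, probably using NADPH, and ten minutes in PBS cannot be relied on to change that. This masking is known from limited work on tagged p53 in human HEK293T cells, so it needs testing in yours.

1. Move half the cultures to DMEM with 1 g/L glucose, keeping supplements and confluence matched. Try an overnight and a three-day lead-in, as no standard exists.
2. Give peroxide in the medium each culture grew in, and collect at 5, 15 and 30 minutes.
3. Include diamide and untreated dishes for both media. The latter show whether lowering glucose oxidizes the enzyme by itself.
4. Alkylate before lysis, immunoprecipitate, and confirm that reductant removes any shift.

Keep the candidate if peroxide induces complexes in low glucose. If both media remain negative, verify peroxide delivery and try continuous generation with glucose oxidase before dropping it.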